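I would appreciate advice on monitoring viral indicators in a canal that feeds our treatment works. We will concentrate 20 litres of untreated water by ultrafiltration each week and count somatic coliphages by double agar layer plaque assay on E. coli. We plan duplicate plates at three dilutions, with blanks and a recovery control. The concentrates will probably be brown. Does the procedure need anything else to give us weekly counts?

Your procedure is suitable. Extra thought about additives is warranted when concentrates go into one-step RT-qPCR. There, T4 gene 32 protein lowers norovirus Ct by several cycles in at least one purified concentrate where BSA does little. Findings vary among labs, so people running that assay should try a spiked extract with and without 25 ng/µL. You are counting plaques, which involves neither reverse transcription nor PCR, so there is no reaction for that additive to improve. Go ahead with your dilutions and controls, and report plaque-forming units per litre of canal water.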